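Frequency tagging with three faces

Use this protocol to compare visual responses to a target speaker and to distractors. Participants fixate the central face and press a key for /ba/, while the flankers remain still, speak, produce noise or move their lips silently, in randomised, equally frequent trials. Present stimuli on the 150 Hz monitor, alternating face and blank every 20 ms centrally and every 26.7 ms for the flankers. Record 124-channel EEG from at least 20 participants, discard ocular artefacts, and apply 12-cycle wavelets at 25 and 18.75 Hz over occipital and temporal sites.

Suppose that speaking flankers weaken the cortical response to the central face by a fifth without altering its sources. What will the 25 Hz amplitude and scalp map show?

At 150 Hz, 20 ms is three frames and 26.7 ms is four. Complete face and blank cycles therefore last 40 and 53.3 ms, giving the intended tags of 25 and 18.75 Hz.

One concern is leakage of the flanker response into the central measurement. A conventional 12-cycle Morlet wavelet at 25 Hz has a spectral standard deviation of about 2.1 Hz. The flanker tag lies three standard deviations away and passes at roughly 1% of its amplitude, while its second harmonic at 37.5 Hz is further off still. The flanker response would have to change by many times the size of the central response to conceal a 20% reduction, which is unlikely for peripheral faces competing with a fixated one.

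Background EEG also contributes to single-trial wavelet amplitude and could dilute the proportional change. This matters when the tagged response is close to the noise, but averaging trials aligned to the flicker before extracting amplitude should make it a small effect. Equal trial frequencies keep that noise broadly comparable between conditions.

The 25 Hz amplitude should therefore fall to about 80% of its comparison value when the flankers speak, equivalent to about 64% in power. Scalp voltage scales linearly with source strength, so the map will keep its shape and its likely occipital maximum. The absolute reduction will be greatest where the response was strongest, and maps normalised for overall amplitude should match apart from noise.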